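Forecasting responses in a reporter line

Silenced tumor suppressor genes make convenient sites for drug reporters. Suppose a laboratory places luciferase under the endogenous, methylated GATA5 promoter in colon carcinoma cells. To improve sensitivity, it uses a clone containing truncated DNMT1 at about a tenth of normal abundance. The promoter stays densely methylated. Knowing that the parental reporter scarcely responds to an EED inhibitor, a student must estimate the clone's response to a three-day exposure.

The usual approach is to reason that the same methylation implies the same resistance, and to predict almost no induction. This can be wrong by an order of magnitude, because it overlooks DNMT1's role in recruiting histone-modifying repressors. A depleted, truncated enzyme probably performs that role poorly, leaving a methylated gene close to activation.

The better estimate is an increase of about tenfold or more, with promoter methylation preserved. The same applies to EZH2 and class I HDAC inhibitors. DNMT1 inhibitors should induce more strongly and remove methylation as well. Parental cells and UHRF1 hypomorphs are far less sensitive to the histone-directed drugs, so the way a line was sensitized matters.

To test the estimate, titrate each inhibitor alone for 72 hours in clone and parent. Divide luminescence by the corresponding vehicle value, then compare treated and vehicle promoters by bisulfite sequencing. Local measurement is necessary because magnitude varies by locus, and the pattern is known from only one allele in one background. Re-expressing full-length DNMT1 offers a test of the proposed mechanism.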